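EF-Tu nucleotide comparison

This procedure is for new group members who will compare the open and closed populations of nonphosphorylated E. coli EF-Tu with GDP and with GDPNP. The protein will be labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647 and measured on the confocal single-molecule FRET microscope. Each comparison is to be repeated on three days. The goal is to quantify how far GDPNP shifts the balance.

1. Label fresh protein and leave it unfrozen. Thawed stock can unpredictably gain a population at about 0.9 to 1 FRET, even if flash-frozen in glycerol. This is known only anecdotally, but it could mimic closing.

2. Record GDP first and save the histogram. The protein should be mostly open, with no distinct population above 0.9. GDPNP favors closing, making extra high FRET harder to recognize.

3. Test every thawed backup with GDP, because tubes may differ. Continue to GDPNP if it matches the fresh histogram, and otherwise label again.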